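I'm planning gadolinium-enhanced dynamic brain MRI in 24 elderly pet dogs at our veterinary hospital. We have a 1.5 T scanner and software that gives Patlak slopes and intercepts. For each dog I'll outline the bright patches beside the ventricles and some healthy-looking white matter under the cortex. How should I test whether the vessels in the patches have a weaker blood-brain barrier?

Slopes alone won't tell you, because with slow leakage they approximate permeability multiplied by vessel surface per tissue volume. In the general elderly human population at 3 T, slope and plasma volume (vp, your intercept) rise together in lesions and towards the ventricles. Findings vary between labs, and you can't assume that pattern in dogs at 1.5 T.

1. Move your reference outline to healthy-looking white matter at about the same depth as the patches.
2. Tabulate slope and vp for both regions in every dog, and check which way each differs.
3. Fit slope against region, with a random intercept for dog.
4. Add regional vp to that same model. Keep the dog term, since losing the pairing can itself remove significance.
5. Compare the sizes of the two region effects. A material shift means your conclusion depends on adjustment.

Neither estimate settles the barrier question. Wider vessels hold more plasma per unit surface, so adjustment can conceal a real permeability increase. Publish vp with both contrasts, and word your finding as leakage per volume of tissue.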